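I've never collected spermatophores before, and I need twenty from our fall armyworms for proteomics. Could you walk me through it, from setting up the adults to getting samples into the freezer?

Mate virgin pairs and dissect each female as soon as they separate, before she digests or redistributes the spermatophore's contents. Set up about forty pairs over several nights, plus a few for practice.

- Sex the pupae and keep the sexes apart at about 26 °C on a 14:10 light cycle, giving adults 10% sucrose. A reversed cycle lets you work by day.
- Pair adults aged two to four days in ventilated cups at lights off. Check every 15 minutes under dim red light, as mating usually lasts an hour or two.
- Chill each mated female on ice, pin her in cold PBS and slit the abdomen lengthwise. The bursa copulatrix is the sac containing a firm, pearly body.
- Move the bursa to fresh PBS and peel it open with fine forceps. Ease out the spermatophore with its narrow neck, without puncturing the bulb.
- Rinse briefly, blot and place it in a labelled low-binding tube. Snap freeze in liquid nitrogen and store at −80 °C.

Freeze them individually so you can pool later, perhaps as four replicates of five. Wear gloves to limit keratin, and save a few virgin bursae to help recognise female proteins.

If you want only male proteins, first try easing a few pairs apart five minutes into mating. Beet armyworm males then finish the spermatophore externally, which should minimise female material, but yours may not. If they produce ones matching dissected specimens, collect yours from the males on completion and freeze promptly, since male proteases still act.

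If you can't dissect within about 15 minutes, freeze the females whole and dissect them as they thaw, accepting more female contamination. Use one method throughout.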